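Four days after fertilisation, zebrafish hearts lacking both nr2f1a and isl1 can show a broad patch of pacemaker reporter, although they lack the normal pacemaker. Much of the patch consists of cells from the heart's outer layer, which express the reporter too. What I take from this reading is that changed conditions can turn a marker's minor bearers into major ones.

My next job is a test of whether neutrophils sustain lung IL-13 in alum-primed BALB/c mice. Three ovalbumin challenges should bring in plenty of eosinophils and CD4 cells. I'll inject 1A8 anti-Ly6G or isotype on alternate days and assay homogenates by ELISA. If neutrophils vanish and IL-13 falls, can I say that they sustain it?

Ly6G is my reporter, allergy is my mutation, and eosinophils are the minor population that becomes prominent. Just as covering cells pass for pacemaker, their contribution could pass for a neutrophil one. Since I'm removing cells, though, I need a functional comparison as well as a second stain.

I can't say it yet. In lungs like these, many eosinophils can be Ly6G-positive, and 1A8 can reduce them, probably directly. I need their absolute numbers in each group, from a gate without Ly6G, because a Ly6G-negative gate would omit the vulnerable cells. A fall means adding anti-CCR3 and its isotype, with neutrophils spared and eosinophils at least equally depleted. Meanwhile, I could write only that treatment lowered IL-13, implicating Ly6G-expressing cells that may include both types.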